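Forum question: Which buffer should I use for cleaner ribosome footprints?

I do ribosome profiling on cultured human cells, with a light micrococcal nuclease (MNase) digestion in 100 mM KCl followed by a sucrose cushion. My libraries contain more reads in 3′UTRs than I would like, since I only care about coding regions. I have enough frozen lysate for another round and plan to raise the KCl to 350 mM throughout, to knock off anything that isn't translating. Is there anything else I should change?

Best answer: Stay at 100 mM KCl and digest harder. Going to 350 mM will probably give you more 3′UTR reads. Those fragments tolerate salt, but MNase destroys them more readily than coding footprints. Salt is therefore part of your digestion conditions. It may protect them by slowing the enzyme, though that is unproven.

Split your lysate and try a series from your current treatment up to about six times the enzyme for 2.5 hours. For each aliquot, divide 3′UTR reads by all mRNA reads. Also inspect a sucrose gradient, footprint lengths and the share of reads from 18S rRNA, and choose a condition that lowers the 3′UTR share while leaving monosomes intact.

RNase I is another way to get far fewer of these reads, but it favors short transcripts relative to MNase and can damage small subunits in high salt.

The evidence for the salt effect is limited, and results from other labs are mixed. Run a parallel series at 350 mM to check it in your cells before changing the protocol for good.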